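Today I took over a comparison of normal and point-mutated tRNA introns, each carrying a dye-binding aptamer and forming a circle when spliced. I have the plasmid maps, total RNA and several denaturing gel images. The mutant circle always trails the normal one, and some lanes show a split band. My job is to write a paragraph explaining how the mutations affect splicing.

I should sequence the circle junctions before writing anything about cleavage. Urea may leave these circles partly folded, so neither a trailing band nor a split one establishes a different length.

I will make cDNA from both samples, amplify with outward-facing primers, and align several clones apiece to their precursors, watching for exon bases gained or intron bases lost. Matching junctions would mean no detected splice-site change, leaving shape or modification as my leading hypotheses. Until the reads arrive, my paragraph will state only that the mutant runs slower and that I do not know why.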